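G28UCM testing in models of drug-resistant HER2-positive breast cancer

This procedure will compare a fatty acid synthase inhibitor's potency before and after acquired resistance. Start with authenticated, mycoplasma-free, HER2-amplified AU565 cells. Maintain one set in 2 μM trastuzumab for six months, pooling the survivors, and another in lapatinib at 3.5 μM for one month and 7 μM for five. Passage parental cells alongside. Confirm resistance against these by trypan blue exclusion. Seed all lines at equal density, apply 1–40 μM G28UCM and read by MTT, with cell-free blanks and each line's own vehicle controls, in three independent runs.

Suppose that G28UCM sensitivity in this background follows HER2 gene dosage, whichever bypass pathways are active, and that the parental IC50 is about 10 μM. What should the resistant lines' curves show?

Since sensitivity follows HER2 gene dosage here, I need to work out whether six months of selection is likely to change that dosage. The obvious possibility is that anti-HER2 drugs favour cells lacking the amplification, which would then take over.

There is enough time in principle. At roughly two days per doubling, six months allows about 90 doublings, or perhaps a few dozen under drug. A variant present at one in 100,000 needs only about 17 extra doublings to rival its neighbours. But that variant must exist and grow well without amplified HER2. AU565 is an established, strongly amplified, HER2-dependent line, without the mixture of positive and negative clones that a patient's tumour can contain, and authentication makes a contaminating line unlikely. Its many extra copies are carried in chromosomes, so they aren't simply diluted out as cells divide.

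Against that, I set the competing routes to survival. Trastuzumab only partly inhibits growth, so many amplified cells persist and adapt. Lapatinib at 3.5 to 7 μM is a much harsher selection, but changes in HER3, other receptors and downstream survival signalling can develop over days to weeks with the amplicon intact. A cell that lost the amplicon would still need such a bypass, and would gain little extra from the loss. Adaptation should therefore outrun copy loss, and pooling the trastuzumab survivors further limits the influence of an odd clone. HER2 FISH or copy-number PCR would document retention.

I also wonder whether slower growth or altered metabolism could change the MTT signal per cell. Normalising each line to its own vehicle removes the baseline difference, and any remaining growth-rate effect should be modest.

I expect both resistant lines to retain HER2 amplification and give curves that roughly overlay the parental one, with IC50 values near 10 μM, comfortably within the 1–40 μM range.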